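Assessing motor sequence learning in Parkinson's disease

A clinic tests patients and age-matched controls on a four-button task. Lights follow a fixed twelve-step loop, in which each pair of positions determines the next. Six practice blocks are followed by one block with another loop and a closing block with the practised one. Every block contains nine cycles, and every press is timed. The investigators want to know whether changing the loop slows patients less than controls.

Performance changes while a transfer block is still running. Expectations start moving towards the replacement loop within two or three cycles, and take similarly long to move back. Pooling therefore tends to make transfer look faster and the closing baseline slower. A group that adjusts quickly could appear less disrupted.

Plot each group's median correct reaction times cycle by cycle. Define in advance an early window, trials 3–26, and a late window, the final 24 trials. For each person, calculate from the window medians:

Initial cost = early transfer − late final practice.

Adaptation = (early − late transfer) − (early − late final practice).

Where practice shows warm-up or rest effects, take the cost against early final practice instead. Describe recovery separately from the closing block, and discard its first three cycles before using it to correct drift.

Give the whole-block cost alongside, favouring it when transfer curves are flat. Check split-half reliability before relating individual scores to symptoms. The windows rest on sparse eye-movement evidence in young adults, so inspect the patients' own time course.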